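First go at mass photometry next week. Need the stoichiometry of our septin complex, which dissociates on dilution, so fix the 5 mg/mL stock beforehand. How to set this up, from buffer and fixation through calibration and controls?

Dilute before fixing, because at 5 mg/mL you risk linking separate complexes into false oligomers. Exchange into 20 mM HEPES pH 7.5, 300 mM KCl and 2 mM MgCl2, since high salt discourages septin filaments and Tris consumes fixative.

Try 0.1, 0.25 and 0.5 mg/mL, adding fixative immediately after dilution. Start with fresh BS3, which generally preserves overall shape, at a 100-fold molar excess over subunits for 30 minutes. If linkage is incomplete, try 0.05% glutaraldehyde, taking samples at 2, 5 and 15 minutes. Quench either with 100 mM Tris, and spin. Choose the mildest condition giving a discrete species on a 3 to 8% gel, with little in the wells. Avoid the 1% formaldehyde used on cells, which can aggregate concentrated purified protein within minutes.

Warm the instrument for an hour, use clean coverslips and check that filtered buffer gives few counts. Calibrate in that buffer with standards spanning your expected mass, such as beta-amylase and thyroglobulin. Dilute into the droplet to 10 to 20 nM and record for 60 seconds, in triplicate.

Include a quenched fixative blank and unfixed complex measured immediately after dilution, which may survive long enough to answer the question. Trust a species whose mass holds across fixation concentrations, allowing a few percent extra for adducts. Multiples that grow with concentration suggest linked complexes. Similar-sized septins won't be distinguishable, so check composition on an unfixed gel.

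If no condition gives a clean peak, use GraFix, or run SEC-MALS on unfixed stock.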